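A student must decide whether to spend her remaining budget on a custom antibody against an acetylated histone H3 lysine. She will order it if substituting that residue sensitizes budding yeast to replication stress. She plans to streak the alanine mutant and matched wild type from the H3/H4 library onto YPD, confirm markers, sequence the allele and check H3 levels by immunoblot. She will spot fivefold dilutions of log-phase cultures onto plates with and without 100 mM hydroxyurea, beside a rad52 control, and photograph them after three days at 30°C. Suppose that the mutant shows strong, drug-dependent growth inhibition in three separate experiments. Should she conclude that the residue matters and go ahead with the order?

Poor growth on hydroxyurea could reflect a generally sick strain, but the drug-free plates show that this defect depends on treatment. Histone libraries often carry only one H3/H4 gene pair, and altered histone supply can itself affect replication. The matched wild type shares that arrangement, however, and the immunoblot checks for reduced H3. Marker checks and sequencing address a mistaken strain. Would any of these checks reveal a second difference between the two stocks? Library strains have been transformed, selected and propagated separately, and can acquire mutations or change ploidy along the way. Such a strain would keep its markers, give the expected histone sequence and could have normal H3 levels. Many genes influence hydroxyurea tolerance, so a background change could produce strong, drug-dependent inhibition. The rad52 control shows only that the plates work.

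The three experiments do not help with this, because all begin from the same stock and inherit whatever it carries. They establish that this library strain is sensitive. To attribute that to the lysine, she needs to see the sensitivity follow the substitution into cells that do not share the stock's history. It may well do so, but finding out costs little beside an antibody that takes all her remaining money.

She should hold the order and integrate the alanine allele into a fresh haploid as its only H3 source, building the wild-type control identically. She should then repeat the 100 mM hydroxyurea spotting with about three independent isolates of each, confirmed as haploid. If the sensitivity recurs in the rebuilt mutants, she can conclude that the residue matters and buy the antibody.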